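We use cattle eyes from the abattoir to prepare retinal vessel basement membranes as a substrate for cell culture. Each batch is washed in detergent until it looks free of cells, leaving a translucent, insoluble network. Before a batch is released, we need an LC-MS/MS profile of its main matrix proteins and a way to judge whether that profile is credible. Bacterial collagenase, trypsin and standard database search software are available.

1. Add 50 µL collagenase (1,000 U/mL) to membranes in 150 µL PBS for 24 hours at 37°C. Reduce, alkylate and trypsinize overnight, because neither enzyme dissolves them alone.
2. Retain all the liquid, since it holds the released collagen. Exclude undissolved residue as a problem by centrifugation and microscopy.
3. Desalt, inject 2 µg three times, and use a normal tryptic search, which is sufficient to detect collagen IV.
4. Report chains and families as 100 × area / total matrix area. Omit cellular proteins because their carryover varies.
5. **Expect collagen IV near the top.** Assuming that collagenase erases it would let a poor digest pass. Helical fragments are missed, but resistant NC1 domains probably keep the signal high.
6. Look for roughly twice as much α1 as α2, reflecting the main trimer. If collagen IV is low, review dissolution and NC1 peaks before releasing the batch.
7. Set acceptance limits from replicate batches. The human retinal guide of about an eighth to a fifth of matrix signal is thinly supported and may differ in cattle.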